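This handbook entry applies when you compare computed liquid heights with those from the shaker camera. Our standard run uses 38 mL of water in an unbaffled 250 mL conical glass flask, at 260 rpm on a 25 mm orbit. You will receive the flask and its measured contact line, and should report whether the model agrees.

1. Measure maximum inner radius R, corner radius r and cone angle α from vertical, because these fix the profile.
2. End the corner arc after 90° + α, at height r(1 + sin α) and radius R − r(1 − cos α). Stopping at 90° leaves a slight kink that can cost roughly 15 mm of crest and tail height, though the size is uncertain across conditions.
3. If the tail runs low with a shoulder at the joint, recheck tangency first, because wetting settings have little influence.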